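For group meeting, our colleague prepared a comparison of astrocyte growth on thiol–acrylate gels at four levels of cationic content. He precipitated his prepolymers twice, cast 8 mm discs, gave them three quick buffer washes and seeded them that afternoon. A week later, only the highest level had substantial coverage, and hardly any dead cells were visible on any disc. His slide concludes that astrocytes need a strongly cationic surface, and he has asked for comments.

Dialyze the finished discs for several days, then repeat the comparison beside discs washed the original way. Do this for all four formulations, using plenty of water changed daily, and stagger casting so that everything is seeded together.

Precipitation cleaned the ingredients, but it could not remove whatever remained unbound after curing. Such material probably discourages attachment, and strong charge can compensate. Processing alone can thus open a gap of around tenfold. The scarcity of dead cells offers no reassurance, because cells that never attach are washed away.

Disinfect the dialyzed discs in 70% ethanol for one hour, and treat some undialyzed ones likewise, since ethanol may also extract residues. Give every disc three sterile PBS washes and an hour in medium at 37°C. Compare cationic-to-neutral density ratios on days 3 and 7, testing the charge-by-purification interaction by two-way ANOVA on biological replicates.

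If the neutral gels catch up, the conclusion must go. Astrocytes may behave differently, as the evidence for recovery is narrow. Meanwhile, the slide should claim a charge effect only for gels as prepared.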